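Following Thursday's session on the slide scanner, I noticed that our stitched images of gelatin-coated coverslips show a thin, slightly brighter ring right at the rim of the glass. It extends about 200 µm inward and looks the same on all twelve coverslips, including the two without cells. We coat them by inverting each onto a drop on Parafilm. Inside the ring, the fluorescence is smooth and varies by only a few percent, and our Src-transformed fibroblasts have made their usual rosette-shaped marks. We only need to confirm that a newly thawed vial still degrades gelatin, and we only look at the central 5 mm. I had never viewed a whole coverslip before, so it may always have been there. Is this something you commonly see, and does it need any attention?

Yes, that's a common edge effect, and it needs no attention. When a coverslip sits on a drop, the meniscus and slight drying at the rim leave a little extra gelatin there. Its identical appearance on the cell-free coverslips points to the coating, and it has probably always been there.

The ring is well outside your central 5 mm, where the coating is even and the cells have made their usual rosette-shaped marks. You have your answer: the new vial still degrades gelatin.

Save a representative central image with the thaw record and carry on coating as usual. If you ever quantify whole-coverslip scans, just crop off the outer half millimetre before setting the threshold.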